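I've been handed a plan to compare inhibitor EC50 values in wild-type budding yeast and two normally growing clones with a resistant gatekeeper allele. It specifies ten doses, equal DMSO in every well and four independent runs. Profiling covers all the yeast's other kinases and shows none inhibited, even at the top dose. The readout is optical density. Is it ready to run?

Solvent toxicity is the obvious worry, but DMSO is matched throughout.

I do pause at reading one modified component through an overall outcome, since a loss can be recouped elsewhere. A protein can keep its affinity for DNA stripped of a useful methyl group, probably by rearranging the complex. Similarly, a weakened gatekeeper mutant may grow well by depending on another kinase, and a drug that also blocks that kinase can erase the expected resistance.

For that to happen, though, the drug has to inhibit the helper. Ours inhibits no other kinase in this organism at these doses, so any helper would keep working. I'll run the plan as written and report the mutant-to-wild-type EC50 ratio with its confidence interval.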